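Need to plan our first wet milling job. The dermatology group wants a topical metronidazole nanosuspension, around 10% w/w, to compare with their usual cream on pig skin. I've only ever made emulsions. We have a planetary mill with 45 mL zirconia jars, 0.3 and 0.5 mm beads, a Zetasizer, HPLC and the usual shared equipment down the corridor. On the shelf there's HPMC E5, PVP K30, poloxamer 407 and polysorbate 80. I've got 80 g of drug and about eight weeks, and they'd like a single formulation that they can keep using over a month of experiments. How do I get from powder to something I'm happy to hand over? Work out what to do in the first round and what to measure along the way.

Start with a one-week feasibility test, because metronidazole is a poor candidate for aqueous nanomilling. It dissolves at about 10 mg/mL, so crystal growth will probably defeat a month's storage. Judge this by microscopy, since DLS can stay steady while sparse large crystals grow.

1. Make four 10 g batches at 10% drug: 2% HPMC, 2% PVP, and each with 0.2% poloxamer. This uses only 4 g.
2. Use about 15 mL of 0.5 mm beads per jar, balanced, at 400 rpm. Alternate five minutes of milling with ten of cooling, since dissolved drug recrystallises after warming.
3. Sample at 15, 30 and 60 milling minutes, then recover the suspension through a fine mesh. Keep the earlier samples too, as finer particles are more soluble and may ripen sooner.
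4. Dilute for DLS in filtered, drug-saturated vehicle, correcting for viscosity, because water will dissolve the particles. Always check undiluted samples by polarised microscopy before they dry, rejecting any with needles or other new crystals over about 2 µm.
5. Store sealed at steady room temperature, protected from light, and recheck on days 1, 3 and 7.

If one holds, repeat it with preservative and follow it for four weeks, adding HPLC assay, dissolved drug, pH and XRPD. If all grow, try 3% HPMC with gentler milling. Failing that, offer freshly milled batches for each experiment, or a micronised suspension if one batch matters more. Milling in medium-chain triglycerides should slow growth, but changes the skin comparison.

Warn the dermatologists now that their cream, usually 0.75 to 1%, may already be near saturation, so extra solid may add little flux. Include a saturated solution as a control.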